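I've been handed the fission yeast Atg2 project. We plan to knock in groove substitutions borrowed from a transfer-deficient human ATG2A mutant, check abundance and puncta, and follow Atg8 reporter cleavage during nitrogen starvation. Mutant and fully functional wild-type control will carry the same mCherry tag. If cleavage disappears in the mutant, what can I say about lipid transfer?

Tag interference comes to mind first, but the control works with that very tag.

What bothers me is that I'd be removing one function without looking at its neighbours. When two depend on the same thing, both can go, and the one I aimed at looks indispensable. Chelating calcium blocks Clostridioides difficile spore germination and makes a calcium signal seem essential, probably because it also strips out a trace cofactor.

My groove residues might likewise serve both transfer and membrane tethering, in which case I'd overclaim for transfer. For yeast that's just a suspicion.

Still, published ATG2A transfer mutants can be poor tethers too, on scant evidence, and normal abundance and puncta say nothing about gripping a second membrane. Without intact tethering, lost cleavage can't single out transfer. I'll purify both versions and titrate them onto membrane-coated beads, measuring fluorescent liposome capture against a protein-free blank, then test transfer with the same lipids. Until then I'll write "consistent with a transfer requirement, though defective tethering remains possible".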